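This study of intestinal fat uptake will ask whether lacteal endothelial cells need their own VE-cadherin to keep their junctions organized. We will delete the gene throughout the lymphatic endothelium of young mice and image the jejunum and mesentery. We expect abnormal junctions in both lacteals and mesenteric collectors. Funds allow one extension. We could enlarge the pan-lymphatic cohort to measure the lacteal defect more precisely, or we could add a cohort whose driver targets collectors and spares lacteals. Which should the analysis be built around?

We will add the lacteal-sparing cohort. Lacteals do develop junction defects after pan-lymphatic VE-cadherin deletion, but these are probably secondary to mesenteric collector damage. More animals would sharpen the estimate without showing which segment needs the gene. In juvenile ear skin, Efnb2 deletion disorganizes capillary buttons even with a driver that normally spares them, so we must check for a similar outcome in our new cohort.

First, we will validate the driver with R26-mTmG in intestine and mesentery at our induction age. It qualifies if collectors recombine and lacteals remain unlabeled. We will also record any blood vessel labeling.

Second, each reporter-carrying mutant line will be induced alongside its own Cre-positive control littermates and harvested on the same schedule.

Third, we will stain for VE-cadherin and LYVE1, adding a junction marker such as ZO-1 that can be scored where VE-cadherin is absent. Lacteals will be identified as blind-ended vessels within villi, and we will confirm collector damage in both lines.

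Fourth, a scorer unaware of genotype will assess matching intestinal regions, producing one value per mouse. The primary comparison will be spared lacteals in mutants against lacteals in their control littermates.

Finally, we will relate defects to the reporter. Damage confined to labeled cells will point to local deletion. Damage in unlabeled lacteals will point to an indirect effect, although it cannot identify the source or exclude unreported gene loss.

If spared lacteals remain normal beside damaged collectors, we will report no detectable spread at that age and interval, and take a defect found only in the pan-lymphatic line as support for a local role. If both lines have abnormal lacteals, a local requirement remains possible but unestablished, and we will conclude that lacteals need VE-cadherin somewhere in the targeted cells.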